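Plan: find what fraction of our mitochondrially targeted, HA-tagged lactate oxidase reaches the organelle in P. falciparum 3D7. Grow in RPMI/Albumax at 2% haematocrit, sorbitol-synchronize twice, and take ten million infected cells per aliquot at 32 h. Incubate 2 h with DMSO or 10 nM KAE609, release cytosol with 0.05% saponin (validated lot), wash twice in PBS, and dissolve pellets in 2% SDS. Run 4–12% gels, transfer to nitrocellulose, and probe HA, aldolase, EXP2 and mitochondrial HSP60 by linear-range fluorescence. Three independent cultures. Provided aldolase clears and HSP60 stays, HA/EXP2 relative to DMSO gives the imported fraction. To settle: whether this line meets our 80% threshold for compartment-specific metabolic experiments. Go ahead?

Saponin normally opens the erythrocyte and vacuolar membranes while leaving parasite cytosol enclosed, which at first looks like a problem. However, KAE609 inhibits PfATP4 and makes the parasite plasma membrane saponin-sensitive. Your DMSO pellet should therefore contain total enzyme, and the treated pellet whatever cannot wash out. HSP60 will show whether the mitochondrion holds its contents. Which assumption remains untested? It is that a dose sufficient to clear aldolase also clears unimported oxidase. If it does not, the leftover HA is scored as mitochondrial and pushes the line towards your threshold.

First principles cannot settle that, but experimental results indicate that cytosolic proteins escape unequally, for unknown reasons. An enzyme can partly remain at 100 nM KAE609 despite complete aldolase loss, yet wash out at 1 µM while mitochondrial signal survives. Few proteins have been examined, but 10 nM carries a real risk of overstating import.

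Run DMSO, 100 nM and 1 µM for two hours instead, and base the 80% decision on 1 µM, with aldolase gone and HSP60 retained. If the two doses disagree, add more to confirm a plateau before accepting the line.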